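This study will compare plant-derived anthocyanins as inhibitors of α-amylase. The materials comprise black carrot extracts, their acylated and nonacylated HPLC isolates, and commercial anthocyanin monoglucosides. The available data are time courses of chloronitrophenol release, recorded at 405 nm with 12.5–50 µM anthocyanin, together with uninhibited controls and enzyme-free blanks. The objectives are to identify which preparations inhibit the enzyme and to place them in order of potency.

No plant preparation will be classed as inactive from absorbance alone. Black carrot extracts and isolates can inflate apparent product release, and enzyme-free blanks do not correct this. The bias is unquantified but appears able to obscure the roughly 10–25% inhibition expected at 25 µM. Rates matching the control will be recorded as inconclusive, and higher rates will be flagged.

Optical verification will use anthocyanins equilibrated for one hour at assay pH, at concentrations up to about 50 µM. Product standard curves will be measured at matched pH in the presence and absence of each preparation. Differing slopes will trigger preparation-specific rate conversion. Because this adjustment is unvalidated, any optically fitted constants will be considered rough.

The deciding measurement will be single-injection isothermal titration calorimetry.

1. Substrate at about 1 mM (S0) will be equilibrated at 37 °C with or without 100 µM inhibitor.
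2. Enzyme will be injected once to about 5 nM, adjusted to allow inhibited reactions to complete. Baseline-corrected power P(t) will be recorded until baseline is regained.
3. Cumulative heat Q(t) and total heat Qtot will be obtained by integration, giving v = S0 × P(t)/Qtot and S = S0 × (1 − Q(t)/Qtot).
4. Curves of v against S will be compared. Inhibition will be recognized by lower initial power and a prolonged reaction, with total heat comparable to the control's.
5. Preparations of verified concentration will be tested alongside equimolar commercial cyanidin-3-glucoside under identical conditions, and again at the optical assay's concentration.

If only calorimetry detects inhibition at the shared concentration, it will determine the ranking. Since evidence from other laboratories is mixed, the analyst must use this comparison to establish whether masking occurs in these samples. Absorbance will remain acceptable for dilute commercial monoglucosides. Acylation will not be presumed to increase potency, and no constants or mechanisms will be inferred from a single inhibitor concentration.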